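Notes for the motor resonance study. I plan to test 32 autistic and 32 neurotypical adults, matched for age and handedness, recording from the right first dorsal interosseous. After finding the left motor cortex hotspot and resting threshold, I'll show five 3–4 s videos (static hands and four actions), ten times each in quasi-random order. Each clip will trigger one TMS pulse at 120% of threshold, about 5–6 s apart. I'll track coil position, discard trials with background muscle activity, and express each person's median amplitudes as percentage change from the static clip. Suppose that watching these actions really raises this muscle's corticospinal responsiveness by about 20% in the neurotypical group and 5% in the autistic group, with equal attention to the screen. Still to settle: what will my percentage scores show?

A pulse at 120% of threshold usually falls on the rising part of the recruitment curve, so the motor evoked potential has room to grow when corticospinal responsiveness increases. Dividing by each person's static-clip median removes individual differences in absolute amplitude, and rejecting active trials keeps contraction from inflating the response.

With pulses only 5–6 s apart, slight carryover or drift is possible. To distort the scores, though, it would have to affect action and static trials differently. The clips are interleaved and both groups have the same timing, so it should largely cancel in the ratio.

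My scores should therefore average about +20% in the neurotypical group and +5% in the autistic group, a gap of roughly 15 percentage points. Ten trials per clip will leave individuals widely scattered, with overlapping groups and some negative scores, and the autistic mean may not be distinguishable from zero. I'll compare the groups directly, with a confidence interval, and read the lower autistic score as weaker motor facilitation during action observation.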